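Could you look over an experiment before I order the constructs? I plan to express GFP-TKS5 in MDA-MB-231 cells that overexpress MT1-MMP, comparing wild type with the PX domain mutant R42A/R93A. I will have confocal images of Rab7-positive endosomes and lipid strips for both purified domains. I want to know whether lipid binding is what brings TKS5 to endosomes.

Order R42A and R93A too, because the double mutant removes two separable functions. In cells like yours, R42A keeps MT1-MMP association and most endosomal recruitment, although its strip binding is gone. R93A keeps most strip binding but loses both association and recruitment. Your planned pair would make the whole loss look like a lipid effect.

Compare all four constructs by lipid strip, MT1-MMP co-immunoprecipitation and endosomal intensity, at comparable expression of both proteins. If a mutant binds lipid yet misses endosomes, pursue the lost partner and don't assign that defect to lipids.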